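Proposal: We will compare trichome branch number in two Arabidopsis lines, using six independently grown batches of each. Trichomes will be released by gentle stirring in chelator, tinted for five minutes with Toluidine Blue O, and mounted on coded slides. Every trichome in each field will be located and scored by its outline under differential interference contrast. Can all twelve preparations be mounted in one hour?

Review: Observer bias is the obvious concern, but the coded slides deal with it.

I also paused over the brief exposure of nearly undamaged cells, since a reagent that enters slowly can make its target seem missing. Stirred trichomes mostly remain faint at five minutes, probably because their walls admit dye slowly. For scoring pectin they should get about an hour, whereas vortexed ones need only the five minutes.

To distort a result, however, colour must determine either the measurement or which cells get measured. Here outlines determine both, and a pale trichome is counted with all its branches. Keep the five-minute tint, process the tubes in overlapping sets, and mount all twelve within the hour as proposed.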